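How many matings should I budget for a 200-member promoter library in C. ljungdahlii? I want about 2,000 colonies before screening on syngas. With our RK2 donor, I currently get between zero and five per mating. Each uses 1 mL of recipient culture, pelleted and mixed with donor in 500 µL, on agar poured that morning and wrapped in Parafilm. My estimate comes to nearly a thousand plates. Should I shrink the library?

Make your matings drier and larger before cutting the library. Wet agar suppresses transfer, probably by loosening cell contact, and only a few recipients per million succeed anyway. Dry plates unsealed and inverted at 37 °C for one to two days, then make them anaerobic. Concentrate 40 mL each of early-exponential recipient and washed donor into about 100 µL total. Spread, and incubate anaerobically, unwrapped, for 12–20 hours so the mixture dries completely. The size of the gain is not well established, so measure your new yield in triplicate and budget from that.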